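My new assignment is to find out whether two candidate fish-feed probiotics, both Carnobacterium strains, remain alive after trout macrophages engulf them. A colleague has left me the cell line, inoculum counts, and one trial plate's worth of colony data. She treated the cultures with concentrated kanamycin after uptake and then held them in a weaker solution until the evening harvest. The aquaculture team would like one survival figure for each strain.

I should confine kanamycin to a brief kill, wash it away, and run the rest of the day without antibiotics. Left in the wells, it can enter macrophages by pinocytosis and act on the very bacteria I am counting. The more susceptible candidate would lose most, even at a dose that looks harmless in cell-free medium. I therefore can't take the figures from the trial plate.

First, I need time-kill curves for both strains in the trout cell medium at our culture temperature. I want the smallest dose that leaves no survivors of either within two hours. A fairly resistant strain could require 500 µg/ml.

Second, I'll count the inoculum and add about one bacterium per cell in 24-well plates. After an hour, I'll rinse three times and give the kill dose for two hours.

Third, I'll remove the drug with three 1 ml rinses of plain medium at culture temperature. I'll lyse and plate one set of wells as the baseline and feed the others 500 µl of complete medium, leaving out penicillin and streptomycin too.

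Fourth, I'll spread supernatant on agar straight after rinsing, twice during the afternoon, and just before the end. Around ten hours after infection, I'll check that the monolayer is intact, rinse, lyse, and plate.

The team's figure is final colony-forming units divided by baseline colony-forming units. I'll report percentage uptake separately as 100 × baseline / inoculum.

Removing the drug means I have to show that outside bacteria remain scarce compared with those in each well's lysate. If they don't, I'll improve the kill and rinses, exchange the medium at intervals, or cut the incubation short. If nothing else works, I'll use the minimum effective maintenance dose and keep drug-free wells for comparison.

I have no established safe dose or correction for trout cells. Paired wells with and without the weaker kanamycin will show how much it matters, and a sensitivity-linked gap seen only with the drug will be suspect.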